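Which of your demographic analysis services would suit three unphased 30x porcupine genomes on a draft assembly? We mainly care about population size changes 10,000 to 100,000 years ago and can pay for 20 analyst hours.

The analysis to ask for is PSMC on each animal, with bootstraps and sensitivity checks. It needs no phasing, 30x is ample, and it should cover most of your window, although 10,000 to 20,000 years ago will be the least certain part. I can't confirm a package name or price here, but 20 analyst hours is realistic if the reads are already mapped and computing time is charged separately.

I'd divide the time like this:

- Allow six hours for quality checks and genotype calling, excluding repeats, sex-linked scaffolds, scaffolds under about 100 kb, and sites below a third of or above twice the mean depth.
- Spend five on the fits and 100 bootstraps per animal. Run `-N25 -t15 -r5 -p "4+25*2+4+6"`, then repeat with the first `4` split into `2+2` and `1+1+1+1`. Splitting can remove or create a false peak in the period you care about, so bootstrap whichever pattern minimises extreme spikes one step wide for each animal.
- Use four to compare window patterns, mutation rates and generation times, since borrowed rates can shift dates considerably.
- Keep five for figures, methods text and handing over the scripts.

If the recent end matters most, MSMC2 can combine the three animals using only comparisons within each individual, which avoids phasing and may steady the estimates. That is worth a few hours if they come from one population. SMC++ can reach more recent times, but would be a better investment with around ten animals and long scaffolds. I'd skip methods based only on the site frequency spectrum, as six chromosome copies give them little to work with.

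The assembly is the main thing to check before committing. If most of it lies in scaffolds over a megabase, you should be fine. If much falls below 100 kb, ask for a pilot on one animal, or map to a close relative's better assembly. For a firm quote, send the scaffold lengths and sampling locations, and say whether you have BAMs or FASTQs, since mapping adds a few hours.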